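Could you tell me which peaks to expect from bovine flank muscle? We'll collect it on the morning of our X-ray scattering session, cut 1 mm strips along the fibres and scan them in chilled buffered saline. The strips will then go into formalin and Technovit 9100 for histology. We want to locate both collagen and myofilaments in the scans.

With structural measurement and chemical preservation in one protocol, I ask whether the reagents could rearrange what is being measured. To do that, they must reach it first. Muscle already embedded in Technovit 9100 can lose all its collagen peaks, despite collagen's resilience, while its two myofilament peaks move out to around 1.4 times native q.

Your scans will be finished before any fixative or resin touches the strips, so expect native positions. Fit the muscle peaks across the fibre direction near 0.17 and 0.30 nm⁻¹, bearing in mind that even fresh tissue sometimes lacks them. For collagen, use the fifth and sixth orders, near 0.47 and 0.57 nm⁻¹, with your ordinary windows.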